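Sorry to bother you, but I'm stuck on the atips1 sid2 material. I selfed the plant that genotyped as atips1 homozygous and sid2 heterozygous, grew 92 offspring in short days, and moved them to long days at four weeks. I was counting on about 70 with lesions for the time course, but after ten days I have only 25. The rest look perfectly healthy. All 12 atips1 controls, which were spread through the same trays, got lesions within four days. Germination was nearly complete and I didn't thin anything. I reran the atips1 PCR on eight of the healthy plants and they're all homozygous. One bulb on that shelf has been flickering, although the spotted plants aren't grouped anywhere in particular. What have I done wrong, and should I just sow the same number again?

Probably nothing. Although sid2 is normally recessive, one copy can prevent atips1 lesions, possibly by keeping salicylic acid below a threshold for cell death. So expect one quarter spotted, which fits your 25 of 92. Expecting 70 assumes suppression is recessive. Your controls clear the bulb.

1. Genotype sid2 in about 12 spotted and 24 healthy plants, since dominance may vary with allele and conditions. The spotted ones should be SID2 wild type and the healthy ones about two heterozygotes per homozygote.
2. If lesions don't track sid2, suspect another dominant suppressor, and score progeny from individual healthy SID2 wild types.
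3. Keep the healthy plants, since heterozygotes may spot late. Genotype any you want as double mutants.

Don't resow yet, as 70 spotted takes 280 plants on average, or 350 for safety. If you only need lesioned plants, sow about 80 atips1 single mutants, and save seed from each genotype for future comparisons.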